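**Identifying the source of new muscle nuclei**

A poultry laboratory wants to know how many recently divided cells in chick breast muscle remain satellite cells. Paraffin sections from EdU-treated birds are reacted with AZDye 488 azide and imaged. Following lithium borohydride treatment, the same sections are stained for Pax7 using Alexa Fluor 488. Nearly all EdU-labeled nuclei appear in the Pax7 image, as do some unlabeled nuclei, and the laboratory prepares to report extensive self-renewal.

The telling detail is that Pax7 was recorded in the same channel as EdU, after the click. Experience with antibodies suggests that borohydride should have emptied this channel. Clicked AZDye 488, however, can remain strong after repeated treatments, giving labeled nuclei a convincing false Pax7 signal. Staining in EdU-negative nuclei shows that the antibody works, but cannot validate the double positives. The overlap establishes neither self-renewal nor differentiation.

The remedy is to repeat Pax7 on an adjacent section in a spectrally distinct color, regarding the EdU channel as permanently occupied. Where both labels must share a channel, Pax7 is imaged first and bleached with 1 mg/mL lithium borohydride for 15 minutes. Once an image confirms its removal, EdU is clicked. The reaction tolerates this pretreatment.

Because support for persistence is qualitative and limited to paraffin-embedded mouse tissue, chick muscle needs its own control. Carry another section through the original procedure with the Pax7 antibody omitted. The proportion of EdU-positive nuclei exceeding the Pax7 threshold estimates the false-positive rate.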